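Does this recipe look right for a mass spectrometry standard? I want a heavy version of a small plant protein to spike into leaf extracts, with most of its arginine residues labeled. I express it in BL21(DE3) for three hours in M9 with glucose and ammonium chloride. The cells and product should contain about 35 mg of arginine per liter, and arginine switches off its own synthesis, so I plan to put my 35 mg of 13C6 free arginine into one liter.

Shrink the culture to 350 mL, so that your arginine is at 100 mg/L. Add it at an OD600 of 0.6 and induce 30 minutes later.

Feedback inhibition does not make a biomass budget sufficient, even with glucose and ammonium available. Uptake of label into protein traces an S-shaped curve, remaining poor through roughly 40 mg/L and topping 85% at 80–120 mg/L. Your full liter would probably give mostly light protein. These figures come from one protein, and other labs' experience is mixed, so measure heavy and light peptide signals from a small culture first.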